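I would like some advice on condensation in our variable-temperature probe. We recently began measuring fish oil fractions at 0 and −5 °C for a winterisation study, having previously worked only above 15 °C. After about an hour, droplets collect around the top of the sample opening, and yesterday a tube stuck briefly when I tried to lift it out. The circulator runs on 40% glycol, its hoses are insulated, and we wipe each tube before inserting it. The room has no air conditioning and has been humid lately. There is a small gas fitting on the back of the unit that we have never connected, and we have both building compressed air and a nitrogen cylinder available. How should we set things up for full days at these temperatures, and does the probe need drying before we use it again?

Connect a dry gas purge, which is very likely what that rear fitting is for. Humid room air is condensing in the probe, and the tube probably stuck on ice. Dry the probe first, since water can add signal, detune it and cause corrosion.

1. Remove the sample, set the circulator to 25 to 30 °C and blot the opening. Check that the liquid is just water, as a slippery residue suggests a glycol leak.
2. Confirm the fitting's purpose and pressure limit in the manual, then purge overnight. Check that an empty tube gives no unusual signal and run your daily standards.
3. Use nitrogen at the specified flow, typically a few litres per minute, with the room ventilated. At 3 L/min, a large cylinder lasts about a working week. For longer studies, building air is cheaper, but needs an oil filter and a desiccant dryer giving a dew point near −40 °C.
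4. Start purging 20 to 30 minutes before cooling, and cover the opening loosely between samples.
5. Keep wiping tubes immediately before insertion, and check the temperature in a dummy oil tube with the gas flowing.
6. Each evening, warm the probe to room temperature before stopping the gas.

Your 40% glycol is fine for these temperatures. If a tube sticks again, warm the probe until it lifts freely.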